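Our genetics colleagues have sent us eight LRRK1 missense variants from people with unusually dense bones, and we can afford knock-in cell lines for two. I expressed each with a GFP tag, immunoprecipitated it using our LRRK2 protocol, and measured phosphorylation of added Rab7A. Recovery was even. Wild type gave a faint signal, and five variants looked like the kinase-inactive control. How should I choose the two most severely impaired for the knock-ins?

Hold off on choosing, because with wild type so near background you cannot separate partial from complete loss of function. Your protocol probably uses 1% Triton X-100, from which LRRK1 emerges in good quantity but with low activity. Even recovery does not exclude this problem.

First split wild-type cells between Triton and 0.3% CHAPS, and test both immunoprecipitates alongside recombinant LRRK1. CHAPS should come closer to that benchmark, as should 1% digitonin at greater expense. This check matters because the supporting data are sparse.

If activity improves, repeat the whole panel in CHAPS, excluding Triton from every wash. Give each sample 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate, and stop after 30 minutes at 30 °C. Compute (phospho-Rab7A / total Rab7A) / LRRK1, subtract the kinase-inactive value, and express each variant relative to wild type. Choose the two that remain lowest across independent transfections.

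When you later blot phospho-Rab7A directly from the knock-in cells, Triton is appropriate. CHAPS and digitonin extract approximately 50% less Rab7A, so mixing buffers could mimic a defect in raw signal.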